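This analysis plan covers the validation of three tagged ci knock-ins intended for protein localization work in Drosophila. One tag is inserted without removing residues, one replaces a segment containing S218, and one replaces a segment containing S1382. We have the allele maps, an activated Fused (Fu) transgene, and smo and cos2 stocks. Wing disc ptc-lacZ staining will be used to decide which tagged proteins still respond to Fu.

Predictions will be recorded before imaging. A single pass-or-fail test in cos2 clones is unsuitable, because Fu can inhibit a protein there that it activates when Cos2 is present.

1. We will map each allele against S218, S286/T294, S1230 and S1382. Without Cos2, Fu should roughly double the activity of Ci with intact sites, including the insertion if the tag is harmless. Both replacements should stay flat or fall, possibly by about half. That prediction will stand even if a replacement proves hyperactive with Cos2 present, since Cos2 probably helps Fu work through an incomplete set of sites.

2. Each knock-in will be the only Ci source, with a dose-matched wild-type control in every background.

3. We will measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity, noting any baseline that is already near maximal.

4. We will compare smo clones and smo cos2 clones, each with and without activated Fu. Activity is clone intensity divided by anterior-posterior border intensity in wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it, and tests will be two-sided.

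5. We will interpret cos2 clones only if wild-type Ci rises with Fu in them, showing that the kinase works.

6. We will stain full-length Ci to separate reduced activity from reduced abundance. We will also score anterior Engrailed, because ptc-lacZ can saturate and Engrailed can repress ci transcription.

7. No allele will be called unresponsive until its border has been compared with and without Fu kinase activity.

Evidence for the inhibition is limited to membrane-tethered Fu and baselines unmatched for smo, and its cause is unknown. Replacements remove more than phosphorylation sites, so we will confirm attributions with point mutants. We will not extend a decrease in clones to normal border signaling.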